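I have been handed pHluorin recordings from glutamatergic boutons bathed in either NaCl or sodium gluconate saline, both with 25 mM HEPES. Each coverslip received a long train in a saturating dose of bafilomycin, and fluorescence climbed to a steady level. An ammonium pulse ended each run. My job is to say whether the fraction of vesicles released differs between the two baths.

The usual move is to subtract baseline and divide each plateau by the ammonium response. Is there any reason not to? If I were following reacidification, I would distrust matched HEPES, because in low chloride the final pH depends on trapped buffer. That would call for less HEPES and for methanesulfonate.

But bafilomycin has blocked the pump in both groups. Retrieved vesicles stay bright, and these plateaus count vesicles that have fused. There is no pumped proton supply for the buffer to absorb. I will normalise as usual and compare released fractions across coverslips.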